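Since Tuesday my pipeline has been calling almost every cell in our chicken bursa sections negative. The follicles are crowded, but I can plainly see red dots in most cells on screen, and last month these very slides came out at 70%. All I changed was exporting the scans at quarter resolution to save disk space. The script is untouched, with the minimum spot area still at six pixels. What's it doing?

It's almost certainly discarding your dots as too small. Quarter resolution in each dimension gives each dot one sixteenth of its former pixel area, so a 32 pixel dot now covers two and fails your six pixel cutoff. You can still see it, but only big clusters get counted.

1. Confirm this by running one field at both resolutions with the script unchanged. Full resolution should restore last month's result.
2. Re-export the original scans at full resolution and rerun everything processed since Tuesday. To save space, export only the tissue regions with lossless compression, or read the scanner files directly with QuPath or OpenSlide.
3. If the originals are gone, rescan the slides with last month's settings.
4. If you must use the small files, lower the minimum to one pixel, divide other pixel lengths by four and areas by sixteen, and check the stored pixel size. Include the nuclear segmentation settings, since crowded bursal lymphocytes will merge easily.

Treat that last option as a rough estimate and check it against your negative control. The equivalent cutoff is under half a pixel, so size can no longer separate dots from noise, and faint dots will have been averaged away.

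For future runs, define sizes in microns and have the script stop if the pixel size is unexpected.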